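A drug sensitivity assay is meant to tell us which cancer lines respond. With inhibitors of the enzyme MTAP, though, some lines seem untouched at six days and prove very sensitive at twelve, possibly because they compensate at first by making more enzyme.

Addiction researchers have a similar problem. Some rats take nicotine without favouring the drug lever until later, more demanding sessions, so an early assessment exaggerates differences between strains. Both fields can mistake lateness for inability. Now take that to plants.

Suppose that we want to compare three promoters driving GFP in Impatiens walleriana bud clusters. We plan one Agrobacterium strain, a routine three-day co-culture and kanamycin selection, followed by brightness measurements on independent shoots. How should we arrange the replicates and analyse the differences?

Notice that we have accepted a routine time limit without asking whom it suits. If the material is slower, most of its potential responders never enter the data. Our clusters are the late cell lines and the late rats, in pattern at least. We would have too few shoots to compare, and might call a good promoter inactive. No analysis repairs that.

For reasons still unknown, these clusters need six or seven days with the bacteria. So give every construct six days, dark, at 24°C. Prevent overgrowth by replacing agar with filter paper holding just 40 µL or so of inoculation medium per dish of ten. With a working promoter, budget on about three expressing clusters per dish, allow for later losses, and count only one independent event per starting cluster.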